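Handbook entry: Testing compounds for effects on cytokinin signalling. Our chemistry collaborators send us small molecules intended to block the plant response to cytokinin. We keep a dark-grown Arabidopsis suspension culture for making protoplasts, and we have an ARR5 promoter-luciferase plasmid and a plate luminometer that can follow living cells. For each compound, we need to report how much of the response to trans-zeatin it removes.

1. Transfect early enough to read the same day. Luciferase apparently accumulates overnight, raising the background and hiding most of the induction.
2. Give about 200,000 protoplasts 3 µg reporter plus 1 µg ARR2 plasmid. The cells' own B-type response regulators seem limiting, so the reporter alone leaves little for a compound to block. Prepare four to six transfections per condition, and keep them at 25 °C.
3. Six hours after transfection, split each into two wells, add D-luciferin to 200 µM and read every five minutes. Add compound or matched solvent to both wells, so that they differ only in the later hormone treatment.
4. At hour seven, add trans-zeatin to 1 µM or mock, and record until hour seventeen.
5. Subtract the post-treatment area under the mock curve from the zeatin area to obtain S. Report 1 − S(compound)/S(solvent), because ratios of total light understate inhibition.
6. Check hits with constitutively expressed luciferase, since compounds can harm cells or inhibit the enzyme.

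This schedule comes from protein assays in one culture, so first compare six- to eight-hour starts and titrate ARR2.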